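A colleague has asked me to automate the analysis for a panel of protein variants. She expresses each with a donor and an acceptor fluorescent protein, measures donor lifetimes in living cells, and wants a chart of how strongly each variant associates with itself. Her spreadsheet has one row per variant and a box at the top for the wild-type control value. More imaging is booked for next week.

That box has to become a column. Even remote mutations in well-behaved proteins can change the donor's resting lifetime enough to erase or mimic the whole FRET signal, and I cannot predict which will.

I will ask her to image every variant both donor-only and with acceptor next week, under identical conditions. My script will match amplitude-weighted lifetimes by variant and session, then compute E = 1 − τ(with acceptor)/τ(donor only). If a variant lacks its own baseline, the script will flag it and leave the efficiency blank.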